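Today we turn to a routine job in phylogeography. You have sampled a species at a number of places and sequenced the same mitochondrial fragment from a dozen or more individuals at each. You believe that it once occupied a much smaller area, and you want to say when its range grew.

Remember that a model can survive a test while describing only part of your data. The spatial expansion model draws one nonzero mismatch peak. If history left two, τ usually goes with the dominant one, and dominance varies by luck from place to place. You can get wildly different dates from one history, all with passing fits.

So look at every site's histogram beneath its fitted curve. Pool the sites that lack major barriers, and ask whether the same peaks appear both together and separately. If you consistently find one and it fits, use τ and its bootstrap interval.

If you find two, never split the difference. Simulate one spatial expansion, then two in succession, a thousand times each. Check your data against the averages, the 95% envelopes and the variety among runs. Then divide each supported mode by twice the mutation rate per generation for the whole fragment, and multiply by generation time. Give ranges across sites and rates.

Hold those two dates loosely, because the method has seen little testing. Secondary contact also makes two peaks, so map the lineages and consult nuclear markers.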